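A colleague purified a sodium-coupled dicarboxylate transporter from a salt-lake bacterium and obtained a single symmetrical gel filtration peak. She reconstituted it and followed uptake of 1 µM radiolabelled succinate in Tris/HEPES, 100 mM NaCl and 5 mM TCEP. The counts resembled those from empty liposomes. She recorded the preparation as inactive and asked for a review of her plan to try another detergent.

Repeat the assay on the same preparation without the 5 mM TCEP before changing anything else. TCEP bears three flexible carboxylate arms and is 5,000 times more abundant than her succinate. Its size is no protection, since a site may grip two carboxylates and leave the remainder in water. That much can make active protein look dead, and a new detergent would not remove the problem.

She should first audit all her solutions, including purification carryover, for molecules with two or more acidic groups. Any present at millimolar levels should be considered inhibitory until cleared. If the protein needs a reductant, β-mercaptoethanol or up to 0.5 mM TCEP is a sensible start.

Next she should titrate each suspect alongside additive-free and protein-free samples, settling on a level that does not alter the initial rate. Sodium, potassium and measured pH must agree throughout, as TCEP hydrochloride acidifies buffers. Testing 5 mM β-mercaptoethanol, and an active cysteine-free variant if she has one, will help exclude redox effects.

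Competition predicts a remaining activity of (Km + S)/(Km(1 + I/Ki) + S), where S is succinate, I is TCEP and Ki is its inhibition constant. More succinate should therefore restore uptake if that is the mechanism.

To look for binding, she can melt the protein with about 10 mM neutralised TCEP, using succinate as the positive control. Sodium should be near 50 mM, because very little sodium or high salt can hide shifts. TCEP raises the background of CPM dye, so she needs protein-free blanks and perhaps 8 µg protein per 50 µl. Stabilisation suggests binding but gives no affinity. A much smaller shift in a folded binding-site mutant would point to the substrate site.

This advice rests on one transporter, and TCEP's binding mode is unknown, so her own titration should set the final recipe.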